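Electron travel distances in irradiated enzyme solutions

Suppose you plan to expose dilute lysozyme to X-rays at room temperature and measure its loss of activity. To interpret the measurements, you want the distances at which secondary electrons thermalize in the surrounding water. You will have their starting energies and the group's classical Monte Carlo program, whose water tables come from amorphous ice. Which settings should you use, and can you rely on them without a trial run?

The conversion in step 1 needs no trial, and the ice inelastic tables remain workable. The elastic choice needs one, because results differ from lab to lab.

1. Start with liquid-derived elastic mean free paths and the angular distributions that belong to them. Calculate σ = 1/(nλ), taking n as 33.4 molecules per nm³. This matters most, because ice values spread slow electrons more widely than radiolysis implies. Closing that gap takes about a twentyfold scaling, which still fits low and high energies badly.

2. If you lack angular data, pair isotropic deflection with the liquid momentum-transfer cross section. This gives much of the improvement, though not all.

3. Extend the tables downward, since electrons slow past their lower limit. It is workable to let elastic values climb toward zero energy and vibrational values peak near 1 eV, a position fitted to photoinjection.

4. Make transient anion capture switchable, because it is only assumed to occur in liquid water and also shortens distances at 5–15 eV. A setting fitted to radiolysis uses one seventh of the gas-phase dissociative attachment cross section, plus autodetachment with an assumed 1.0 nm ejection length and 0.2 nm standard deviation.

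5. Run each elastic set in pure water, where the benchmarks apply, with capture enabled and disabled. Alter nothing else, so that the effects can be separated.

6. Check three regimes, since one can match through tuning alone. Use photoinjection distances under 2.5 eV and approximate continuous-slowing-down ranges beyond several hundred eV. At 8.0–14.1 eV, compare electron–partner separations, counting locally ejected electrons, with the radiolysis root-mean-square radius of 6.9–8.3 nm, expecting partial agreement.

7. Record what was tuned, because fitted inputs favour the elastic set used to fit them. The ranking after refitting for each set is not established.

8. Choose the production settings. When both sets fail, review energy loss, capture and the distance definition. When ice passes everywhere, retain it and report the sensitivity. When ice overshoots and liquid fits better, adopt liquid.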